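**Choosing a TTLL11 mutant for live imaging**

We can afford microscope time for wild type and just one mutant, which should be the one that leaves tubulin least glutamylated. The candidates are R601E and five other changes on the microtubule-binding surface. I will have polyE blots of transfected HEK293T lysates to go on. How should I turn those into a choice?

Rank the candidates on α- and β-tubulin alone, or you could discard your best one. Between those subunits runs an unidentified polyE-positive band that survives in R601E and I594W despite their much poorer glutamylation of tubulin. A mutant can therefore seem active if that band enters your measurement or gets labelled β.

Stain for each subunit to fix its position, outline the three polyE bands separately, and divide α plus β by the loading signal. Among candidates expressed about as well as wild type, take the lowest scorer to the microscope.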